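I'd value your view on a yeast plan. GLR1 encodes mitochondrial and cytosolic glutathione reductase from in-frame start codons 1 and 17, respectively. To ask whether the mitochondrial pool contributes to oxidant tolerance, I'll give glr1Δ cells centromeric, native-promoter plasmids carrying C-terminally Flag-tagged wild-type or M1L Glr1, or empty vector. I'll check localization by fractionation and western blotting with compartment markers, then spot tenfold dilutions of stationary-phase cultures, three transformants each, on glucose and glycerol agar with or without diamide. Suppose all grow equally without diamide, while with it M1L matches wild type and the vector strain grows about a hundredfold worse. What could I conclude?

Separating two pools by mutating a start codon relies on the targeting information lying between the two starts, and on the downstream start making enough active enzyme. Glr1 suits this approach, since codon 17 already supplies the cytosolic form. M1L could still alter cytosolic output, which would muddy any sensitivity you saw. Here, though, M1L matches wild type, so there is no defect to misattribute. Removing the upstream AUG should, if anything, send slightly more ribosomes to the second.

The approach also assumes that the mitochondrial pool really disappears. UUG and CUG leucine codons can initiate weakly, and a little enzyme could go a long way. Such initiation is usually inefficient, however, and your fractionation should reveal any substantial remainder. If a faint mitochondrial band persists, protease protection will distinguish imported enzyme from cytosolic carryover.

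Spot assays rely on the stress acting while cells grow, and stationary-phase yeast are unusually stress resistant. That could conceal a difference in a brief killing assay, but your cells must resume growth and divide many times on diamide. The hundredfold defect with empty vector shows that the dose makes Glr1 matter, and the glycerol plates test this while respiration is essential.

Provided fractionation confirms the expected localization, you could conclude that Glr1 supports diamide tolerance and that the cytosolic form is sufficient, with no detectable need for the mitochondrial pool during either fermentative or respiratory growth. The rescue also shows that the Flag-tagged enzyme works. Keep the claim to diamide at this dose and to the resolution of tenfold spots. It would not show that matrix glutathione stays reduced, or that mitochondrial Glr1 is dispensable against other oxidants such as peroxide.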